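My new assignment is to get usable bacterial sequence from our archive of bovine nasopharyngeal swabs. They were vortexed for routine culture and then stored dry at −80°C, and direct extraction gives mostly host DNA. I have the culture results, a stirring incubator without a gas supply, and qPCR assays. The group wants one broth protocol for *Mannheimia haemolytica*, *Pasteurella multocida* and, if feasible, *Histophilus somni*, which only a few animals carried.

I am tempted to cross off *H. somni*, since it is supposed to be fragile and to need CO₂ and supplements. But that describes pure cultures. It can increase from swabs like these in aerated brain heart infusion (BHI) with glucose. Perhaps the swab material or its neighbors supply something, though that is untested. It stays in.

The decision that matters most is when to stop. I expect *M. haemolytica* to level off around 8 hours and total 16S around 10, while the other two keep rising until about 14. A minority species barely moves the total, so stopping at the 16S plateau could cost me most of my *H. somni* reads. My plan is as follows.

1. I will pick known positives and negatives for each species, including as many *H. somni* positives as I can spare.
2. Each swab head will go into 14 mL of BHI with 1% glucose at 35°C, stirred hard under an air-permeable seal.
3. I will pellet 1 mL at time zero, then at 8, 10, 12, 14 and 16 hours, and go longer if needed.
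4. I will run species-specific and 16S qPCR with equal DNA input. That measures share of total DNA, so copies per milliliter would require correcting for dilution and yield.
5. I will graph each species by original culture status. With so few carriers, an overall median could fall while the positives rise.
6. I will take the time when all three are jointly highest in positives, checking that they stand clear of negatives.

The 14-hour expectation rests on little evidence, so my curves overrule it, and I will sequence some time-zero material to check the gain. I also need cutoffs for each species, validated on separate swabs. My report must explain that these reads cannot show original abundance, and that the broth should not be relied on for *Mycoplasma bovis*.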